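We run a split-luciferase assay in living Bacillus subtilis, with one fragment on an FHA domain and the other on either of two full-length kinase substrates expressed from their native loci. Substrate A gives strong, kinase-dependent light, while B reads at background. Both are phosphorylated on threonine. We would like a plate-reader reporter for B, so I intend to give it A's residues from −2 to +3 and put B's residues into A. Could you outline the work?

Plan for the possibility that A keeps binding and B stays dark. The domain meets whole proteins, so it may grip a second surface on A. A may also provide most of the available phosphothreonine through abundance, exposure, or slow dephosphorylation. Exchanging motifs need not transfer either advantage. Give steps 4 and 5 the most effort.

1. Change each phosphorylated threonine to alanine and measure light. Removing A's site need not reveal binding to B. Inspect cell shape in your assay medium, since defects can depend on it.

2. Try several FHA domains with different peptide preferences. If all favor A, suspect site availability. Also tag B at its other end, because fragment geometry affects light output.

3. Make your exchange as a diagnostic, and confirm that both chimeras are still phosphorylated.

4. Predict the domain's complex with each complete phosphorylated substrate, for example in AlphaFold3. Both may score well, so compare interfaces and predicted aligned errors. Seek contacts found only with A, including ones outside the domain's usual binding loops.

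5. Alter a couple of contact residues in A, in the domain, and in both. A homolog that A does not recruit can supply replacement loop residues. Less light from either change, and less again from both, is consistent with a contribution to binding. Verify unchanged phosphorylation and fusion levels. A plate reader cannot show aggregates, so check the soluble fraction or image a fluorescent version.

6. In a strain lacking A's phosphosite, screen other domains against B, or graft the second surface into B along with the motif. Accept only light that requires the kinase and B's threonine. Restore A's site and retest if your application needs it.

Both routes in step 6 are unproven. Support for second contacts is limited to prediction and localization, and availability remains a hypothesis, so let these controls decide whether you have a reporter.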